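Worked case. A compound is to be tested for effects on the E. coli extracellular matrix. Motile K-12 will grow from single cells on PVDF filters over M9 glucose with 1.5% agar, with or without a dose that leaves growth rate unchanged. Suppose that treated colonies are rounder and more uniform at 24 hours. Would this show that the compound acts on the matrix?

Simple growth inhibition comes to mind first, but the chosen dose excludes it.

The interpretation assumes that the controls are held in place, although a barrier lies between them and the material meant to hold them. Where an activity escapes suppression in this way, it becomes part of the baseline, and any treatment that reduces it registers as a hit.

Untreated cells can move on the filter, which makes their colonies asymmetric and variable. A compound that merely impaired swimming could therefore make them rounder, and be wrongly pursued as a matrix inhibitor.

The experiment must allow for the fact that hard agar does not immobilize bacteria on a membrane. Run both arms with a ΔfliC strain, whose colonies are already symmetric and reproducible, and keep its adhesin and other matrix genes intact. Verify symmetry in the untreated arm, and then compare height, diameter and local slope at 24 hours. Any difference that remains cannot be due to flagella.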